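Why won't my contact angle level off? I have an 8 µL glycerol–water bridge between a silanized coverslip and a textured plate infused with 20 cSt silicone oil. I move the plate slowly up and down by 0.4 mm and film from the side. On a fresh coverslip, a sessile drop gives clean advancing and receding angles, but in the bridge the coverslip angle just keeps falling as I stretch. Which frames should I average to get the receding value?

Don't average any of them, because that contact line is probably not receding. Oil can cloak your bridge and reach the coverslip. The infused texture holds a continuous lubricating film, but silanized glass may be only partly wetted, so the oil gathers into a ridge that pins the edge. The infused end does nearly all the sliding, and the glass end responds by tilting. Expect roughly twice the dry angle range, in a sloping loop without plateaus.

To check, plot angle and radius against gap for each plate. Look for a steady angle and changing radius on the infused plate, and the reverse on the glass. Next, cycle a sessile drop's volume on a coverslip before and after oil reaches it. A wider range indicates ridge pinning. Confirm transfer with dyed oil, since the ridge may be too small to see.

Report the whole loop. The ridge is inferred from indirect evidence on one coating at slow speeds, so those controls are worth running on your own glass.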